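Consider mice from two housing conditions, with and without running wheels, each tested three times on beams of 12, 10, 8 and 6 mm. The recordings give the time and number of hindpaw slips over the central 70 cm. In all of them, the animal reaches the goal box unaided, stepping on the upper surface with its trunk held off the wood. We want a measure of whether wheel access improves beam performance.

A crossing at speed v takes t = 70/v. If a fraction p of completed crossings are walked and the remainder crawled, then

mean time = p × mean walking time + (1 − p) × mean crawling time.

When the two styles take equally long, p cancels, concealing any switch to crawling. Here every recording shows walking, so p = 1 and mean time directly measures walking performance. Accordingly, average times and slips per mouse and beam, and compare the housing groups as usual. The most revealing diameter varies among laboratories, so check each one.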